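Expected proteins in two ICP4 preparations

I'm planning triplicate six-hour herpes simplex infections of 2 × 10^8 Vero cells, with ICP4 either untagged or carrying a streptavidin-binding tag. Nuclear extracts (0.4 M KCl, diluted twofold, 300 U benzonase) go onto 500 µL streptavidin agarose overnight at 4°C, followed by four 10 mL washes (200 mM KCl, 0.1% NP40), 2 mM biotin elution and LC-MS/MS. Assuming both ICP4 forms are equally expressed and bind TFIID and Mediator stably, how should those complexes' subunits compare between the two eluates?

I'll follow a TFIID or Mediator complex out of the nucleus at six hours. It meets 0.4 M KCl, which releases much of it from chromatin, and then drops to about 0.2 M, which is gentler on protein contacts. It spends the night in the cold with its ICP4 partner. A fleeting interaction could be lost during that wait or the washes, but stable binding is the premise here, and 200 mM KCl with 0.1% NP40 is mild. If its ICP4 is tagged, it stays on the beads. Otherwise, it leaves in the flow-through, still bound to ICP4.

Could it stick to the agarose by itself? Overnight contact with 500 µL of resin gives it some opportunity. However, it then faces four washes of roughly twenty bed volumes each, and biotin gives it no particular reason to let go, because biotin displaces the tag from streptavidin's binding pocket while leaving most adsorbed protein in place. To erase the difference, nonspecific leakage would have to rival the specific release of ICP4 complexes. I find that unlikely, and the untagged eluate measures exactly this background.

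I also wonder whether it could ride along on DNA held by ICP4. Benzonase is slowed by salt and cold, so some short bridges might survive, although the long incubation helps digestion. That matters for claiming direct contact, but it would not reverse a comparison in which stable binding is already assumed.

I therefore expect TFIID subunits (TBP and TAFs) and Mediator subunits to be strongly enriched in the tagged eluate, alongside ICP4, and absent or at trace levels in the untagged one. Both forms bind the complexes equally, but only the tagged form is captured. A few small subunits may escape detection, while background proteins should be similar in both.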